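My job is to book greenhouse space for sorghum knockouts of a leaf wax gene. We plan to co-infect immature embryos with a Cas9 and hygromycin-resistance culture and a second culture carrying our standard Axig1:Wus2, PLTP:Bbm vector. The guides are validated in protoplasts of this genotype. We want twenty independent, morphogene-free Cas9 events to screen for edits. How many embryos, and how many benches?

Poor cutting is the obvious worry, but the guides are already validated in this genotype. What bothers me is that a cassette suited to stimulating its own cell must now stimulate others. Output that is ample at home may fall short once it has to be shared.

The cells I want will have Cas9 and no Wus2, so they depend on neighbours running the weak Axig1 promoter. That setup can give no plants, probably through insufficient WUS, though the evidence is limited. Any booking based on normal yields could leave me with empty benches.

Before scheduling, I'll switch to a vector with the strong PLTP promoter on Wus2 as well as Bbm, mixed one part to nine of the Cas9 culture. Twenty events at 10% means 200 embryos, doubled to 400 for safety. That rate comes from reporter work, so I'll book space for twenty events provisionally, and confirm it once PCR on the first batches gives me our own rate.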